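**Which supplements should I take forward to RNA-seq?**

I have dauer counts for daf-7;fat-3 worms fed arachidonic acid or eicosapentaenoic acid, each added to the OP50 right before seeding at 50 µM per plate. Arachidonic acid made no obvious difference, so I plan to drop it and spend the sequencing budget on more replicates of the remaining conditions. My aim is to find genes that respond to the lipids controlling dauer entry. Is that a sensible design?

Dauer counts from freshly spiked lawns depend on the lipid's chemical form: free arachidonic acid can look inactive where its methyl ester rescues. You could be dropping the condition you most need.

Before choosing samples, repeat the counts with methyl esters of both lipids. Mix 5 µL of 100 mM ethanol stock into the bacteria for each 10 mL plate, seed immediately, and include ethanol controls. The benefit is less certain for eicosapentaenoate, so keep its free acid alongside. Exclude a lipid only after confirming uptake in washed worms.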